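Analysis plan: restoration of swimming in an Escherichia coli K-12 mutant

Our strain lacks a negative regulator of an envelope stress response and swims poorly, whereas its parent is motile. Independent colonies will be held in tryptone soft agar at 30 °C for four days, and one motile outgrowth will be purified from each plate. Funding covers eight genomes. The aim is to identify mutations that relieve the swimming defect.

We will sequence both unselected parents, four outgrowths and two independent wild-type edge isolates grown and purified identically. Soft agar can select faster spreading in already motile cells, so recurrence alone will not identify a suppressor.

After subtracting parental variants, we will classify genes altered in both backgrounds as probable assay adaptations. Remaining changes, including large deletions, will be grouped by pathway, with priority given to damaged activators of the stress response. Because two controls can miss an adaptation, assignments will remain provisional until alleles are rebuilt in the unselected mutant.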